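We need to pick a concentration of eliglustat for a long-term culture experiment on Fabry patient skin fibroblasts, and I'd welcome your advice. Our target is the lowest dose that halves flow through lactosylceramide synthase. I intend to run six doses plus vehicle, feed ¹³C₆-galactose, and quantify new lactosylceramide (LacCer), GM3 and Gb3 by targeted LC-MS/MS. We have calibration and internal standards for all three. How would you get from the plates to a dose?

Your signals will arise as the cells attach sugars to ceramide, first a glucose and then a galactose to give LacCer, which goes on to become GM3 or Gb3. Label from galactose reaches the glucose position as well, probably through epimerization of UDP-galactose. In skin fibroblasts, labeled LacCer and GM3 are consequently mostly M+12, even in 25 mM glucose. A dose curve drawn from M+6 would rest on less than a third of those labeled molecules, so the mass list in step 4 matters most.

1. Dispense 100,000 cells per well into 12-well plates, allowing replicates for each dose and time.

2. After a day, replace the medium with regular DMEM containing 25 mM glucose, 2.5 mM ¹³C₆-galactose, and drug or vehicle. Resist lowering the glucose to enrich the tracer. You could sacrifice much of the labeling that you will need to quantify the strongly inhibited wells.

3. Harvest all doses together at 9, 24 and 33 hours. Add internal standards to lysate containing 30–50 µg of protein, and extract it.

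4. Alongside each unlabeled singly charged precursor, acquire +6.02 and +12.04. For Gb3, which has a third hexose, also acquire +18.06.

5. Convert the areas to picomoles per milligram of protein, and total the labeled forms of each lipid.

6. Add the LacCer, GM3 and Gb3 totals. LacCer on its own would omit material that has passed through the synthase and already been converted.

7. Plot that sum against time, and choose a harvest at which the vehicle signal is well measured and still climbing. At that time, calculate the percentage remaining as 100 × the treated sum ÷ the vehicle sum, always within the same cell line.

Take the lowest dose that brings this figure to 50% or below into your long-term experiment.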